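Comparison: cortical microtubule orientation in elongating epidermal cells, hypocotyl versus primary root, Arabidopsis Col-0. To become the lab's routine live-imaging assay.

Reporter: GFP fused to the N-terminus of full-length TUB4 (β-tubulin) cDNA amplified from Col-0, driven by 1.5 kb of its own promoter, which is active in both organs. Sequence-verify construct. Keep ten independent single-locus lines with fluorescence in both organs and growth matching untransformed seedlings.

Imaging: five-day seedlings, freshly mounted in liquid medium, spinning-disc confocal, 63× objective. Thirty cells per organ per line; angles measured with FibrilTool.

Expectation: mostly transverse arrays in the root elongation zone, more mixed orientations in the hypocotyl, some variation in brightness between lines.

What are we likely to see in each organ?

Let's start with the GFP being made. The promoter works in both organs and you're selecting for fluorescence in both, so expression is covered. Tagged tubulin can disturb growth, but matching untransformed seedlings argues against serious disruption, and ten lines will expose insertion effects. Fresh mounting leaves little time for arrays to reorient, and both epidermes are within the objective's reach.

To show us a microtubule, though, the fusion must fold, pair with α-tubulin and compete with native dimers for a place in the polymer. If it stays soluble, or the GFP is clipped off, it still glows. And the seedling can grow normally on its own tubulin, so a line with almost no incorporation passes both screens. Selecting for normal growth might even favour it.

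Is that plausible here? The tag sits on β-tubulin's N-terminus, whose first residues, at least in animals, let cells curb synthesis when free tubulin accumulates. So we could have both a handicapped subunit and a surplus of it. Would the organs cope equally? They differ in their tubulin isotype mixtures, so we can't assume so. Geometry matters too. In a hypocotyl cell, the vacuole squeezes the cytoplasm into a thin film, leaving little background behind the filaments. Early elongating root cells have deeper cytoplasm, where soluble GFP could swamp a weakly labelled array. FibrilTool would still return an angle, perhaps from cell edges, and we could mistake haze for disordered microtubules.

So I'd expect discernible, mixed arrays in the hypocotyl, with a real risk of mostly diffuse fluorescence in the root, even though its microtubules are transverse. Before making this routine, look at elongating root cells in the first few lines at 63×, and make resolvable filaments in both organs a condition for keeping a line.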